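Seeing little fat in a fly larva's gut a day after blocking the trafficking protein dynamin, you might decide that fat export was unharmed. Yet droplets pile up within hours and then dwindle, possibly because uptake fails too.

Or count Anaplasma bacteria by the compartments they form in cultured cells. By the next day, many compartments have emptied, so you undercount, unless a drug has halted release. In both cases, a second process erases the evidence while you wait.

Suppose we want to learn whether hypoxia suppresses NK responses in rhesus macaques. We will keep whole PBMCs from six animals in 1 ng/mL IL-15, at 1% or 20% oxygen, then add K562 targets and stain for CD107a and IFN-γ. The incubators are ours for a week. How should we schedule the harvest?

Our cultures, too, keep changing while we wait, and such changes can cancel an early difference. Suppression is our droplet or compartment. The likely eraser is division in the control arm, since NK cells make less cytokine as they divide. A late harvest might therefore suggest that hypoxia is harmless. We have no established drug to stop this clock, so we borrow the fly remedy and look earlier.

In human PBMCs, both responses are suppressed on day 3. By day 7, degranulation is level and IFN-γ is higher in hypoxia, although killing remains impaired. For macaques, that is only a suspicion. Label the cells with a division dye and pilot days 3 and 7, challenging for five hours at each culture's own oxygen level. Report both arms, compare IFN-γ at equal division counts, and measure target death. If the gap closes late, use day 3 for staining.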